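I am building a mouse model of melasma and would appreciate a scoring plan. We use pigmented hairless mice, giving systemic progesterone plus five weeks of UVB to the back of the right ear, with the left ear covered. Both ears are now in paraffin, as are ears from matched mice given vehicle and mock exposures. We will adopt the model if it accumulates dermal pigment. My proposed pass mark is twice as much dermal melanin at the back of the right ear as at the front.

Base the decision on dermal melanin summed over both faces and compared with your mock-exposed mice. Under repeated one-sided UVB, the shaded dermis can lose pigment while the exposed dermis gains it. From equal baselines, a one-third gain at the back and a one-third loss at the front would meet your pass mark with no accumulation at all.

1. Stain treated and mock-exposed ears together and apply the same threshold. Keep the covered left ear as a secondary control only, since systemic treatment can darken it.

2. Draw four regions on every section: back epidermis, back dermis, front dermis and front epidermis, with the cartilage dividing the faces.

3. Record both area fraction and melanin-positive area per millimeter of ear length. Use the latter for sums, because it is additive and thickening does not dilute it.

4. Reduce the sections to one mean per region per mouse. Call the treated group's dermal means E for the back and S for the front. Call the matching mock-exposed means E0 and S0.

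5. Calculate E/E0, S/S0 and (E + S)/(E0 + S0), each with a confidence interval. These describe the combined hormone and UVB regimen.

6. Inspect the front before quoting any back-to-front ratio. Even after baseline adjustment, that ratio equals the true fold change multiplied by S0/S.

7. Repeat the calculations for the epidermis, which can gain pigment overall even when the dermis does not.

Accept net dermal accumulation only if the total rises. If the faces move in opposite directions around a steady total, report a changed distribution. That would not show that pigment crossed the cartilage, and a nonsignificant total would not prove that the amount was conserved.

The shaded-face loss rests on limited evidence in C57BL/6J mice. Your strain and schedule may behave differently, and S/S0 is how you will tell.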